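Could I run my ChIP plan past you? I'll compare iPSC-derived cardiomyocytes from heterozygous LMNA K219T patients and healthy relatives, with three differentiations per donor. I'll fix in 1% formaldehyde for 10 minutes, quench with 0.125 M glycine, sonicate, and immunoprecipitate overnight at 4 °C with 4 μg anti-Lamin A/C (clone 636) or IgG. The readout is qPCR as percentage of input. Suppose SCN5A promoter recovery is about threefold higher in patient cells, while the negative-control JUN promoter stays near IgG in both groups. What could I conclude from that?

I'll go through what each step does to this material. Formaldehyde reacts with lysines, and K219T removes one, so mutant lamin could crosslink differently. But that is one lysine among dozens, in the coiled-coil rod, and losing it is an implausible way to triple DNA capture. Glycine quenching is the same for both groups and gives me no reason to expect a genotype effect.

Sonication deserves a thought because lamina-bound chromatin is hard to solubilise, and mutant nuclei may break more easily. Longer fragments could also link the promoter to more distant lamin contacts. Taking input from the same cleared lysate corrects for much of the variation in yield, though not for fragment length. A threefold artefact would probably need a conspicuous difference in shearing or lamin extraction, which a DNA gel and an input blot should show.

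Then there is the antibody. Could clone 636 prefer K219T? The patients are heterozygous, so with equal allele expression and simple proportional capture, mutant protein would need to be recovered roughly five times better to triple the total. A single substitution is more likely to leave binding unchanged or weaken it, and overnight incubation with 4 μg should blunt modest affinity differences. JUN staying near IgG argues against general stickiness of the beads or chromatin, although it cannot exclude better capture, because it has little bound lamin to recover. An established lamina-associated locus would test that, but I think this explanation is unlikely.

I would conclude that Lamin A/C association with the SCN5A promoter region is increased in patient cardiomyocytes, with about threefold greater recovery and no general rise in background. That is consistent with lamina-associated repression of SCN5A. It does not establish direct DNA binding, movement to the nuclear periphery or reduced transcription. DNA FISH and SCN5A expression would address the latter two, and an isogenic correction would tie the change firmly to K219T.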